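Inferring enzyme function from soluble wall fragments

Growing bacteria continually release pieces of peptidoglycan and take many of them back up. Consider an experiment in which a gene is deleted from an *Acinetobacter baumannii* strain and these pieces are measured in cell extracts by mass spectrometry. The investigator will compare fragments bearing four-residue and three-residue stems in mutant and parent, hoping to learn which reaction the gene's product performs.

Most people would read extra anhydro-tetrapeptide and reduced anhydro-tripeptide as loss of the recycling carboxypeptidase, ElsL. However, losing the transpeptidase LdtAb has this effect as well, apparently because the fragments derive from a wall without tripeptide stems. The distinguishing compound is UDP-MurNAc-tetrapeptide, which accumulates in the first case only, at least in ATCC 17978 grown in LB at 37°C. Measure it in the same extract, using UDP-MurNAc-pentapeptide to verify detection. When it accumulates, follow up with blocked import and purified enzyme. When it does not, analyze the wall before assigning any reaction.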